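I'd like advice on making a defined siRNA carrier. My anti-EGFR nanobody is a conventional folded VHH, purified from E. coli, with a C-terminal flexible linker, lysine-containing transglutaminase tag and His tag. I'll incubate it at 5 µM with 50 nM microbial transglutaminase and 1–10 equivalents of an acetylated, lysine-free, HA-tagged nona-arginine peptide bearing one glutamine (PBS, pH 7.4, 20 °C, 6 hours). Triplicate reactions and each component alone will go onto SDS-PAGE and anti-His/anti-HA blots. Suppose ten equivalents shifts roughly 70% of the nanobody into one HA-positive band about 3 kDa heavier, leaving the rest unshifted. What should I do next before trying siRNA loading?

A single HA-positive band about 3 kDa heavier is what you would expect from one peptide joined to one nanobody. The peptide has one glutamine and no free amine, so it cannot polymerise, and 70% conversion is ample for preparative work.

Could the peptide be on one of the VHH's own lysines? Microbial transglutaminase strongly favours residues in flexible, accessible segments, and lysines on a compact folded domain are generally poor substrates. If they competed appreciably with your tag, this much conversion with excess peptide should also produce a doubly modified band about 6 kDa above the starting material. You have only one product band, so it is reasonable to assign it to the tag and proceed.

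What matters for loading is the rest of the mixture. You started with 50 µM peptide and coupled about 3.5 µM, leaving roughly 13 free peptides per conjugate. That free nona-arginine would compete for siRNA and form untargeted complexes, while the 30% unmodified nanobody would compete for EGFR.

Your next step is therefore to scale up at ten equivalents and purify the conjugate. Capture it on Ni-NTA and wash with roughly 0.5 M NaCl to remove free peptide and the enzyme, assuming the enzyme has no His tag. Then lower the salt and run a cation-exchange gradient, in which the arginine-bearing conjugate should elute well after unmodified nanobody. Exchange it into your RNase-free loading buffer, confirm purity and the 1:1 composition by SDS-PAGE and intact mass, and check that it still binds EGFR. You can then titrate the purified conjugate against siRNA in a gel-shift assay to find the loading ratio.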